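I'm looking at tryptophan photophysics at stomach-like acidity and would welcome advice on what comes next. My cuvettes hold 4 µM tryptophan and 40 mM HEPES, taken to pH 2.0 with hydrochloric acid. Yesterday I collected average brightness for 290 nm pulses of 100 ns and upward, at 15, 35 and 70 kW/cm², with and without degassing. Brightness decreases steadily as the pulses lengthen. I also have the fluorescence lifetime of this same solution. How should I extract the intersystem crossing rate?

Go straight to a global dark-state fit of yesterday's curves. At this pH, the concern would be a sample with little or no buffer, in which sluggish proton exchange seems to add a microsecond increase that cancels the triplet signal. Your 40 mM HEPES already makes that negligible, despite being so far below its customary pH range, so you need no protonation term.

Include the triplet, a radical on the 60–100 µs scale and a slower component. Let the triplet decay rate kt change with degassing. The triplet relaxes at b + kt with amplitude b/(b + kt), which fixes the build-up rate b. Below saturation, the intersystem crossing rate is b/(σΦ·τ), with σΦ being the excitation rate.

Enter your measured lifetime for τ, because borrowing the neutral value of 3 ns could make the answer up to three times too low. The neutral crossing rate of about 28 µs⁻¹ is only a guide, as it lacks independent confirmation in acid. Your pulses also cannot resolve the very short-lived protonated triplet.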